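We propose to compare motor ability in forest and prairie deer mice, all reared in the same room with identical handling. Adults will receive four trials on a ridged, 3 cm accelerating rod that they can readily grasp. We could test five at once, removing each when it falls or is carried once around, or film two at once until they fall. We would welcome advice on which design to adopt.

Reviewers will ask about unequal climbing experience, but common rearing answers that. More important is that success on this task can come from two distinct abilities. Any score built that way favours the group better endowed with the incidental one. In brain imaging, a smoothing method that respects anatomy can score as more accurate simply because it blurs less, and the two contributions have to be separated before either gets the credit.

Your two contributions are keeping step and hanging on. Whichever population clings longer would look better coordinated on fall times. Your first design avoids that error, but would report no difference if the populations differ only in clinging, which is also a motor ability. Laboratory mouse genotypes can diverge mainly after the first passive rotation. Whether deer mice do is only a suspicion, which the films should settle.

I recommend the second design, provided that you score more than falls. For each trial, record the first full passive rotation, the number of rotations and the fall, with a 300-second cap. Compare the populations on time before and after that first rotation. An early divergence would be consistent with a coordination difference. A late one would suggest a difference in holding on, and you should check body weight and wire hanging before attributing it to strength.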